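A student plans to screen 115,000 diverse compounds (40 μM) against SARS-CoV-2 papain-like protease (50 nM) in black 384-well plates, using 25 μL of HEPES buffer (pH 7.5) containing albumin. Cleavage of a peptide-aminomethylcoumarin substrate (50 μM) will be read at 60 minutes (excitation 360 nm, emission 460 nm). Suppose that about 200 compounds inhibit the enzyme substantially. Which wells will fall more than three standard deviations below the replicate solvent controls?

The wells below the cutoff will include most of the 200 real inhibitors, but also compounds that merely dim the fluorescence and some wells that are low by chance. The real inhibitors could easily be a minority.

The reader measures light, so anything that absorbs at 360 or 460 nm, or quenches the coumarin, can look like an inhibitor. Is 40 μM enough to matter? A compound with an extinction coefficient of 10,000 per molar per centimetre, in a well roughly 0.25 cm deep, gives an absorbance of about 0.1 and removes roughly 10 to 20% of the signal. If the controls vary by 3 to 5%, the cutoff is only 9 to 15% below their mean. Conjugated compounds that absorb this strongly are common in diverse libraries, and just 0.5% of this library crossing the line would give 575 false hits. Solvent controls cannot reveal them, and albumin, although it reduces inhibition by aggregates, does not prevent light absorption.

Normally distributed noise would add roughly 155 wells, or 0.135% of the total. Conversely, a fluorescent inhibitor may hide its own effect and be missed.

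The student should retest the hits in replicate to remove chance results, then add each to free aminomethylcoumarin without enzyme to identify those that dim it. The survivors need dose-response curves and confirmation by a different readout, such as measuring peptide cleavage by HPLC.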